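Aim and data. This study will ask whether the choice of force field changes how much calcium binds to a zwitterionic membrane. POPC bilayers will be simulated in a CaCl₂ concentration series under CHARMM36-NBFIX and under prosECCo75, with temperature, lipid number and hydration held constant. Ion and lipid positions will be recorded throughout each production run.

The primary outcome will be bound Ca²⁺ per lipid. For each frame, we will count the ions lying no more than 0.325 nm from any phosphate or carbonyl oxygen, then average over time and divide by the lipid number. Values will be plotted against bulk concentration, measured in water distant from the bilayer.

Density profiles are unsuitable for this outcome because they differ only slightly between these models on POPC, although NBFIX binds substantially fewer ions. We will therefore decide which model binds more from the counts at equal bulk concentration.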